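In pipetted glyphosate droplets hitting hairy Ageratum conyzoides leaves, raising organosilicone surfactant from 0.25% to 0.75% increases the final wetted area while the spreading factor falls. Ranking formulations by this factor, the spread diameter divided by the imaged pre-impact diameter D₀, would therefore reject one that covers roughly a tenth to a third more leaf.

Some of these droplets carry air bubbles, which enlarge D₀. Bubbles are more common at higher concentrations and in larger droplets. At 0.25% they appear mainly in the fastest droplets. The inflated denominator is the likely explanation for the reversal. Later wetting could also add to final area, but the strongest formulation already appears to spread better during impact.

To compare coverage, measure wetted area directly at equal liquid volume, release height and time after footprints settle. Workable settings are 0.10–0.20 µl released from 15–25 cm. This avoids D₀ but is not a proven remedy. Bubbly droplets can land as films that burst over a large area, which could favour the bubbliest formulation.

Before trusting either measure, film about 20 droplets each of your weakest and strongest formulations at your largest volume and greatest release height. Look for bubbles before impact, and compare D₀ with the diameter expected from the liquid volume V, Dₗ = (6V/π)^(1/3). Volumes of 0.10, 0.15 and 0.20 µl give 0.576, 0.660 and 0.726 mm.

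1. If the diameters agree and there are no bubbles, keep the ordinary spreading factor for impact dynamics.
2. If they disagree without bubbles, check the image scale and weigh a batch to verify the delivered volume.
3. If bubbles appear, first try excluding those droplets or changing how you dispense them, then compare areas again at a volume verified by weighing. If you need a ratio, try dividing spread diameter by Dₗ, which corrects only the denominator.
4. If bubbles also belong to your real spray, keep those droplets and report area per liquid volume.

Imaged diameter remains right when outer size matters, as for drag. A droplet's time to maximum spread and fractional retraction can also be read from the ordinary spreading curve, because D₀ cancels. Bubbles may still physically alter both.

The reversal isn't established for other surfactants, dispensers or surfaces. Run the same check with foaming or freshly shaken liquids, syringes and air-induction nozzles. Check on smooth surfaces too, since the bubbles exist before impact.

When final coverage is your goal, check for bubbles, then choose by measured area at equal liquid volume.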